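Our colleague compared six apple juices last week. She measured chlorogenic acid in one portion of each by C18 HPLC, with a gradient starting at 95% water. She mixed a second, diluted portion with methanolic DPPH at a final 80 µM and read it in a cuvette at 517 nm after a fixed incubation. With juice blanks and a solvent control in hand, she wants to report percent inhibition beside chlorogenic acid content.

Her analysis can go ahead as planned. DPPH at this concentration would be a problem if it travelled through the column, because water-rich gradients reduce the radical and can remove its peak altogether. Such assays need a concentration series to find a workable level, often in the millimolar range. Here only juice was injected, and the radical stayed in a cuvette, so 80 µM is suitable. She should subtract the blanks and report 100 × (control absorbance − sample absorbance)/control absorbance, stating the juice dilution and incubation time.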